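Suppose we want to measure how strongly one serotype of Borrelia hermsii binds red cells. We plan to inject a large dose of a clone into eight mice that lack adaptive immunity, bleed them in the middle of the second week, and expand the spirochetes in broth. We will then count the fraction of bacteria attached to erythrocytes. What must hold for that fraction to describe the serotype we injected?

Begin with what is counted. If a fraction f of the cells belongs to another serotype, and cells bind independently, the measured binding is (1 − f)A + fB, where A belongs to the founder and B to the variant. With B unknown, we can read the result as A only if f is small.

Cloning and withholding antibody seem to guarantee that, but serotype changes by gene conversion at the vmp expression locus, which proceeds without antibody. These mice also cannot clear the founder, so it stays beside any variants. With a large dose of the DAH strain, most day-10 cultures are detectably mixed. For another clone, expect the same and check.

Next, follow the cells. They grow in the inoculum, in the mouse and in broth, and any of the three might supply the variants. One final sample merges those histories, so we need samples between the stages. Take the inoculum and the day-3 and day-10 blood of a few mice, and type each directly and after culture.

A switch changes the DNA at the expression locus, so amplify that locus, run uncut and HindIII-cut products beside those of the inoculum, and sequence the amplicon. Extra bands or superimposed peaks signal a mixture. Include a known mixture, since a clean result only puts f below the detection limit.

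If a read is ambiguous, clone the amplicon. Each clone misses the variant with probability 1 − f, so n clones find it with probability 1 − (1 − f)^n. A 95 percent chance of finding a 5 percent variant takes about 60.

Finally, act on the stage where variants appear. Try recloning for a mixed inoculum, or briefer outgrowth if they show only after culture. If only late blood is mixed, first try collecting near day 3, provided it supplies enough cells. Measure binding only with preparations that individually meet your limit for f.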